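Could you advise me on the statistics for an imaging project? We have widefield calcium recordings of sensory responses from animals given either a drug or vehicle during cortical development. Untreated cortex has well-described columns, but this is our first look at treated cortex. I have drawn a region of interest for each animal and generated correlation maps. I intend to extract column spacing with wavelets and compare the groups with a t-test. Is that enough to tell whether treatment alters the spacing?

You first need to show that each group has a spacing to measure. If treatment makes the cortex respond as one sheet, the wavelets will still return a number, apparently by fitting your region's outline. That number can be realistic and consistent enough to make your t-test significant. I would proceed as follows.

Start with a generous passband, for example 0.05–3.2 mm, as a tight one can introduce periodicity. Check for repeated patches and graph correlation against separation. You are looking for a trough followed by a second rise.

Then run Morlet wavelets on maps from a grid of seed points, with k = 7 and 24 orientations. Search either side of the expected spacing in 0.005 mm steps and average the winning local wavelengths for each animal.

Now comes the part that matters most. Make a featureless map for every animal by setting its whole region to one correlation value, and analyze it exactly as you did the data. If your software centers maps on zero, use a smooth, nonperiodic decay with matched noise. Within each treatment group, do a paired test between real and featureless estimates, and present both with the confidence interval of the gap. Evidence across pipelines is sparse, so only this run will tell you what your outlines produce.

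Next, lay the treated animals' outlines over clearly modular vehicle maps. Recovering the original spacing tells you those regions can accommodate similar columns.

Go ahead with your group comparison if both groups have repeated patches and differ from their featureless controls. If either fails, say that you could not establish its spacing.

Even then, avoid saying that the drug abolished columns. Shared activity may conceal them, their spacing may equal the control value, and spontaneous activity may remain modular. To distinguish widespread coactivation from intermingled responses, use two-photon imaging and see whether correlations are high both below 100 µm and at 300–400 µm.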